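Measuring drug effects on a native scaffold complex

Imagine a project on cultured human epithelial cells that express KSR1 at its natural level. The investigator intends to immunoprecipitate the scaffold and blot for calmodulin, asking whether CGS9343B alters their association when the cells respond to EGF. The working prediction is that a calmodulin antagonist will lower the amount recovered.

Such a prediction overlooks what the stimulus does by itself. In serum-starved mouse embryo fibroblasts with about ninefold excess KSR1, EGF rapidly abolishes nearly all calmodulin recovery. CGS9343B leaves the resting complex unchanged and prevents its disappearance, so stimulated cells yield more with antagonist than with vehicle. For epithelial cells at native expression, this is a reason to check the direction before assuming it.

Begin by following starved cells through 0, 1, 5 and 10 minutes of 100 ng/ml EGF, with an IgG control. Maintain 1 mM calcium during extraction and washing, since losing the interaction to chelation would mask any drug effect.

Next, collect resting and stimulated cells under both vehicle and drug in at least three independent experiments. The fibroblast regimen of 40 μM throughout a 16-hour starvation is a starting point, provided viability and protein abundance hold.

Calculate calmodulin per precipitated scaffold, scaled to resting vehicle, and subtract each treatment's resting value from its stimulated value. Conclude that the drug prevents loss only when the baselines agree, vehicle falls and the treated sample holds its level.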